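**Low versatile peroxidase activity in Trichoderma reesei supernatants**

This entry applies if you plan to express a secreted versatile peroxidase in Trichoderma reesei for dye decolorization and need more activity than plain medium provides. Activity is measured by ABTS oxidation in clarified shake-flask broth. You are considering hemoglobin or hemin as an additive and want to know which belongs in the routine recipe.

Include a heme-free protein among the candidates. Comparing only hemoglobin and hemin can leave you paying for heme when cheap protein would do. Soy protein and skim milk equal or outperform hemoglobin for manganese peroxidase in one ΔprtT Aspergillus niger strain, shaken in maltose and casamino acids. That finding cannot be assumed for Trichoderma or versatile peroxidase, and outcomes vary among labs even with A. niger. Test your own culture as follows.

1. Make soy protein at 50 g/L and autoclave it at 121 °C for 15 minutes. Use 5 mL per 50 mL of final culture to give 5 g/L. Skim milk, prepared the same way, is an alternative at 7.5 g/L.
2. Sterilize hemoglobin with a 0.2 μm filter. In the A. niger system, autoclaving it loses over half the activity, which makes it an unfair benchmark.
3. Prepare hemin fresh, and do not autoclave it.
4. Inoculate triplicates of five media: unsupplemented, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L hemin, and soy combined with hemin at those doses.
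5. Grow the untransformed parent in all five. Hemoglobin and hemin can generate a peroxidase-like signal themselves.
6. Assay on days two and four, and subtract the parent's reading for the same medium and day.
7. Calculate each supplement's gain over the corrected unsupplemented value.

Avoid relying on serum albumin as your protein control. In the A. niger system it reaches only about half of hemoglobin's activity, wrongly suggesting that heme accounts for the gap. Likewise, a flat response to hemin does not establish that heme is plentiful, since it may dissolve or enter cells poorly.

If no additive helps, move on to expression and secretion. If you require one identified protein, retain filtered hemoglobin, because soy and milk are variable mixtures that can complicate purification. Otherwise, use soy when it matches or exceeds hemoglobin's gain, adding hemin only for extra activity, and use the top performer when soy falls short.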